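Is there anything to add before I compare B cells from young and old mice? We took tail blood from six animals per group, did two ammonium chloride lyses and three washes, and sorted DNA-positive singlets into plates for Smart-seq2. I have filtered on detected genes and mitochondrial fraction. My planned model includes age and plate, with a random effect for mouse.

Add a haemoglobin covariate. Red cells lack nuclei and can slip through your gate beside B cells. Even after that cleanup, roughly 40% of passing wells may contain globin, some enough to distort expression estimates. Evidence for that frequency is limited, so check your plates.

Score each well as the mean log(normalised counts per million + 1) of Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Split the score histogram at its valleys and model tier categorically, or use the score itself if no valleys appear. Keep identifiable B cells with sufficient non-globin reads.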